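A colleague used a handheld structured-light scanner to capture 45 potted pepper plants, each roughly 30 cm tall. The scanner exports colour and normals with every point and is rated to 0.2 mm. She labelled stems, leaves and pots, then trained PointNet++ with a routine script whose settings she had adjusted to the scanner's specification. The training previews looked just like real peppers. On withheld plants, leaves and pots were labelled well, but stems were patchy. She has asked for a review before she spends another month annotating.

The setting to revisit first is the script's coordinate jitter. Matching it to the scanner moves points by less than a thousandth of plant height, so the network sees practically the same few dozen arrangements in every epoch. Much stronger noise, around 4-11% of height, can raise stem F1 by roughly 0.15 when a model is badly overfitted. The likely reason is that positions can no longer be memorised, so the network makes more use of colour and normals. Her scanner supplies both.

She should proceed as follows.

1. Divide the plants into training, validation and final test groups, using test plants that have not influenced any choice.
2. Scale each to a height of one, retaining the normals from the clean scan.
3. On every loading of a training plant, add a separate Gaussian draw with standard deviation σ to each coordinate. Do not alter colours, normals, labels or evaluation scans.
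4. Turn off any noise clipping, which would silently cap the larger settings.
5. Train at σ = 0, 0.02, 0.04, 0.08 and 0.12, with several seeds for each. The largest corresponds to 36 mm. The previews will resemble fog, but lifelike previews say little about what the network will learn.
6. Compare mean validation stem F1, since the easy leaf and pot classes mask changes in an overall score. Add larger values if the curve is still ascending, and settle within its level stretch.
7. Check that validation loss no longer turns upwards during training, then score the final test group once.

Support for this range is limited, and her own sweep must establish the gain for these scans. If she later uses coordinates alone, or recalculates normals after adding noise, heavy jitter could be harmful, so small values should remain among the candidates.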